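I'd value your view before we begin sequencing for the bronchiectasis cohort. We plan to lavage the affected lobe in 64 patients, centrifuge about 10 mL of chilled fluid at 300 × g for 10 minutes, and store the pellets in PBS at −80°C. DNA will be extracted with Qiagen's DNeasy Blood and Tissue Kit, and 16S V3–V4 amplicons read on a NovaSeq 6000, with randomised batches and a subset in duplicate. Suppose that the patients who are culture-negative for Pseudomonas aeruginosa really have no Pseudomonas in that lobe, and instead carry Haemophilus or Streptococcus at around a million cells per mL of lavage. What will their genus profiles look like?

The step that makes me pause is the spin, because 300 × g brings down host cells well but leaves most free bacteria in the supernatant. Would you keep so few that reagent DNA, which often includes Pseudomonas, could take over the profile?

Ten mL at a million cells per mL gives you about ten million bacteria. The pellet will contain those stuck to cells, caught in mucus or inside neutrophils, along with some free cells and chains. Even if you kept only 1%, that would be a hundred thousand organisms, each with several copies of the 16S gene, and I'd expect you to keep more. Reagent background is typically, very roughly, hundreds to a few thousand copies per extraction, so you have a comfortable margin.

Haemophilus lyses readily with that kit. Streptococcus has a tougher wall and will yield less without the Gram-positive enzyme pretreatment, so its share may be understated in mixed samples. At this load, though, even a tenth of the ideal yield should leave it well above background. V3–V4 identifies both genera without difficulty.

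So I expect these patients' profiles to be dominated by Haemophilus or Streptococcus, according to which they carry, with a tail of minor airway and oral genera. Pseudomonas should be absent or present only as a trace of stray reads, and the group should be clearly distinguishable from patients whose lobes are dominated by it.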